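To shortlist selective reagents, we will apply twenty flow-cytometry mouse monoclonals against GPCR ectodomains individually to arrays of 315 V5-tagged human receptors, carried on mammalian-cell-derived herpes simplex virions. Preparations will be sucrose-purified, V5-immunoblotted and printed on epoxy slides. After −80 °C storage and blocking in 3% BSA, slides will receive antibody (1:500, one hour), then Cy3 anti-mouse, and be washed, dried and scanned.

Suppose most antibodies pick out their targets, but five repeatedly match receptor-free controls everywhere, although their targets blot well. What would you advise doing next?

Herpes simplex virions take their envelopes from host membranes, so these receptors are made by mammalian machinery and remain in a lipid bilayer. Budding preserves their topology, leaving the ectodomains facing outward, much as a flow-cytometry antibody would meet them on a cell.

The V5 blots show that the five targets are present, but say nothing about their shape. Could poor display be hiding the epitopes? Wholesale inversion is implausible given how the envelope forms, and most of the antibodies recognize their receptors after identical purification, printing and freezing. That argues strongly against general damage and also shows that the secondary antibody and scanning work. An individual epitope could still be altered, but that would cost you a candidate without undermining the successful ones. Either way, an antibody that gives no target signal has supplied no evidence of selectivity.

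I would therefore proceed with the antibodies that found their targets, ranking them by signal over receptor-free controls and by lack of binding to the other 314 receptors. Leave the five off the shortlist and record them as showing no detectable binding under these conditions. There is no reason to rebuild the array.

If one of the five is particularly needed, titrate it on unpermeabilized cells expressing its target, alongside receptor-negative cells. Failure there too points to the antibody, whereas specific staining would justify retrying the array at a higher concentration.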